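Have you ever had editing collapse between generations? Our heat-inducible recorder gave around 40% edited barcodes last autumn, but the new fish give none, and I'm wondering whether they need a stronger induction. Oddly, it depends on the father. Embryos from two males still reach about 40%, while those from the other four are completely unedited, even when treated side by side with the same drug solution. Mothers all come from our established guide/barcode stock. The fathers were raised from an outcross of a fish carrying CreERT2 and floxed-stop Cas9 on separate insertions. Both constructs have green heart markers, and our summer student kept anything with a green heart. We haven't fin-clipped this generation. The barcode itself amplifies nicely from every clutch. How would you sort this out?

The four fathers most likely lack either CreERT2 or Cas9, so stronger induction won't help. With unlinked, single insertions, only a third of green-hearted offspring inherit both, which matches your two out of six. Those two also show that the drug and heat shock work.

1. Fin-clip all six and run separate PCRs for Cre and Cas9, with a known carrier, a wild type and a control amplicon. I'd expect both bands in the good males and only one in the others.
2. Meanwhile, keep using the two good males, and genotype their siblings to find more. Outcrosses offer another clue, since double carriers give about 75% green hearts and single carriers about 50%.
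3. If a failing male has both, suspect silencing. Heat-shock and drug-treat his embryos beside a good clutch, then check Cre RNA about an hour after the shock and stop-cassette excision by PCR the next day. No Cre RNA implicates the driver, while excision without editing points to Cas9 expression. Either way, retire him.

Raise the next generation from the proven males, fin-clip before keeping anything, and test one clutch per new breeder. If you ever remake either line, give it a different marker color so that double carriers can be picked by eye.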